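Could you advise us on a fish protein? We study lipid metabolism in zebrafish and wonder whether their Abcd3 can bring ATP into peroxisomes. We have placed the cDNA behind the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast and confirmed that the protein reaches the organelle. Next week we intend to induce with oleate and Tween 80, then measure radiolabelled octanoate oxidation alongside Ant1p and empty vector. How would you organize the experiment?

Octanoate oxidation reflects ATP delivery in cells that still bear the effects of their growth medium. Oleate is converted to oleoyl-CoA, which human ABCD3 transports and which apparently competes with ATP. Your protein could likewise look inactive, even in washed cells with a working Ant1p control.

I would therefore grow the test cultures on ethanol. After at least 24 hours in selective 0.5% glucose medium, move all strains into buffered 2% ethanol medium overnight at 28°C. Leave out both oleate and Tween 80, an oleate ester. The yeast will keep enough β-oxidation capacity for your measurement.

Give washed cells 10 µM [1-¹⁴C]octanoate at pH 6 for one hour in sealed vials without glucose. Acidify, trap the CO₂, and express labelled CO₂ plus acid-soluble products per cell per hour. Compare this with ethanol-grown empty vector.

Competition is only inferred from intact cells, and the fish protein may have different preferences. Add oleate to parallel cultures to see whether the advantage over vector shrinks. Confirm any positive with a peroxisomal ATeam ATP sensor, since octanoate activation also requires CoA.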